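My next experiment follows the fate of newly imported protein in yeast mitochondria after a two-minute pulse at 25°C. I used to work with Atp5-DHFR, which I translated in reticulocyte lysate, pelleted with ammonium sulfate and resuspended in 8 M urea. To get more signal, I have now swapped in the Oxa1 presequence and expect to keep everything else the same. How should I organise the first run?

The switch from a weak presequence to a strong one changes how you should handle the precursor. Atp5-DHFR benefits from denaturation, but Oxa1-DHFR can import worse after it, enough to cancel the gain you are after. Its presequence engages the lysate co-chaperone TOMM34, which keeps it soluble and assists delivery, and your old treatment probably breaks that association.

Make untreated lysate your default. Give about 50 µg of Tom70-containing mitochondria ten minutes to warm in import buffer with 2 mM ATP and 2 mM NADH. Add the translation last, without prediluting it, and mix promptly. Finish the pulse with a tenfold dilution into ice-cold sorbitol buffer.

Your pulse needs its own check, because the evidence comes from imports lasting five minutes or more, and unfolding might matter more in a brief, cooler one. Run matched native and urea-treated aliquots for two minutes at 25°C. Digest with proteinase K, subtract the signal seen without membrane potential, and return to urea only if it leaves more mature protein inside.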